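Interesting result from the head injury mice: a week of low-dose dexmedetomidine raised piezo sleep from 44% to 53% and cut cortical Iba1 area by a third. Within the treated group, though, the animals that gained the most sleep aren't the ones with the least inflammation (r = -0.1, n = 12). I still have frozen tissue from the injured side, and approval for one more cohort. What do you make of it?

My best bet is that dexmedetomidine reduces Iba1 at least partly independently of sleep, since it has anti-inflammatory and sympatholytic actions. But your correlation says little: its 95% interval runs from about -0.64 to +0.50, and a single dose leaves little spread. Piezo can also score sedated stillness as sleep, which could inflate the gain and hide a real relationship, and drug-induced cooling can itself protect injured brain.

Start with the tissue. Run qPCR for Il1b, Tnf, Ccl2, Cd68 and Gfap to confirm that less Iba1 means less inflammation, and check whether injury severity, such as righting time, explains the scatter.

I would then use the cohort for four injured groups, about 12 each, subject to a power calculation for the interaction:

- Give vehicle and allow normal sleep.
- Give dexmedetomidine and allow the extra sleep.
- Give dexmedetomidine and hold EEG-scored sleep to vehicle levels by gentle handling, if your approval covers it.
- Give vehicle with matched handling, to control for stress.

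Record temperature, keep the mice normothermic, and put EEG/EMG on three or four per group alongside piezo, to check how much of the gain is real before setting the restriction. If the benefit survives without extra sleep, that favors a direct action. If it disappears only with restriction, sleep probably contributes. If it disappears in both warmed drug groups, suspect cooling.

Should restriction prove impractical, substitute an orexin antagonist arm to see whether a similar sleep gain by another route also lowers Iba1. Match doses on EEG total and NREM sleep, because piezo error can differ between drugs. Without that match, different Iba1 results could still reflect different amounts of sleep.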